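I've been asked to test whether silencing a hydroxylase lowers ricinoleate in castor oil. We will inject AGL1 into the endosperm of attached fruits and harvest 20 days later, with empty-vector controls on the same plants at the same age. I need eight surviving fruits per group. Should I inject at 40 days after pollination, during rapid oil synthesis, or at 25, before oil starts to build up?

Agrobacterium might alter the oil by itself, but the matched controls will account for that.

What I should weigh is that my sample has to live for nearly three weeks after I wound it. Acting ahead of a process gives the largest effect only if the tissue lasts until measurement, and immature tissue can be the least likely to, possibly because it is still dividing. The 25-day seeds would offer me all their future oil, but I would almost certainly have none left to extract. A count after five days could even reassure me falsely, since many of the losses come later.

Castor seeds injected at 20–30 days nearly all abort within 20 days, so I'll take 40 days, when oil is being made fastest, and accept some dilution by earlier oil. I'll open spare fruits first to confirm that the endosperm is filling and not yet drying.

I'll use bacteria at an optical density of 0.2, a 0.33 mm needle and about 300 µL, with a second hole to release pressure. Even so, I must expect to lose 50–60%. At 40% survival, eight fruits means injecting at least 20 per group, and more to cover survivors that don't express.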